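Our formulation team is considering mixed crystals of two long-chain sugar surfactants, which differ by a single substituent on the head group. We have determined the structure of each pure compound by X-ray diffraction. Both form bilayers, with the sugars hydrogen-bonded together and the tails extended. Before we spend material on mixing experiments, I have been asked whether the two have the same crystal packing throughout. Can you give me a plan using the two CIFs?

The deciding issue is how one bilayer sits on the next, so your comparison must cross that boundary.

Begin in Mercury's Crystal Packing Similarity tool. Its standard 15-molecule cluster could stay inside a single bilayer and match perfectly despite different stacking. Ask for 30 molecules, permit molecular differences, and start with 20% for distances and 20° for angles. Rotate the result to confirm that an adjacent bilayer is represented, increasing the number if necessary. Examine marginal failures by eye. Always record the match count beside the RMSD, which ignores unmatched molecules.

Then compare the shared core atoms in XPac, using its default tolerances. You are looking for a common arrangement that repeats in three dimensions and takes in every molecule. Check this directly, because the program can award a 3-D match to every second molecule alone.

Finally, put the cells into one setting and investigate if an axis is twice as long in either crystal.

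Tell the team that the compounds are isostructural only if XPac leaves nothing out and the enlarged cluster overlays completely. If agreement ends at the bilayer surface, report a common bilayer with different stacking.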